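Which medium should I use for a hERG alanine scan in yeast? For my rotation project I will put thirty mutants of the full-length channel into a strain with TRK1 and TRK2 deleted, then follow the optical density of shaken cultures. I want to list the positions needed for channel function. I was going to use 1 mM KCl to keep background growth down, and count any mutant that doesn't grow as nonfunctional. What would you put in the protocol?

Best answer: You would end up listing every position, since unmutated hERG can't rescue at 1 mM either. Expect nothing below 2 mM KCl, and rescue at 5 and 10 mM. The evidence is from a single strain and other labs' results are mixed, so test a range of concentrations with your own cells and medium, growing unmutated hERG beside empty vector. Look for a level where hERG repeatedly grows and the vector doesn't. Start the scan only once a nonconducting mutant that still gets to the plasma membrane also fails at that level.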